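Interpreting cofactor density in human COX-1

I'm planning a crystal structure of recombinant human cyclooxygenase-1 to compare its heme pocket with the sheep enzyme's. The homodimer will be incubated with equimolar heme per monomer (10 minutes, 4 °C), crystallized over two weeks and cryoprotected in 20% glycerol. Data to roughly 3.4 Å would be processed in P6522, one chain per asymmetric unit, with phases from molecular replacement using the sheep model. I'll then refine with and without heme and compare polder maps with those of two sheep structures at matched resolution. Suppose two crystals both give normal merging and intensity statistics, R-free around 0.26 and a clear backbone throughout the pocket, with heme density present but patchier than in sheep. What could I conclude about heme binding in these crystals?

A heme molecule added to this enzyme has ten cold minutes to find a fairly accessible pocket and coordinate its proximal histidine. That is generally enough, although some heme may aggregate or partition into detergent first. It then spends two weeks free to exchange with the mother liquor, followed by brief exposure to glycerol before freezing. The map records the heme remaining at the end of that history. With only one equivalent supplied, incomplete occupancy is plausible and could visibly weaken the density without any species difference in affinity.

The heme might also sit in a dimer whose two halves differ, since cyclooxygenase subunits can behave asymmetrically, whereas P6522 forces them to be identical. For wrongly imposed symmetry to explain the density, the differences would have to be substantial and consistently oriented through the lattice. Normal merging and intensity statistics, a reasonable R-free and a clear pocket backbone in two crystals argue against twinning or distinctly different conformations being averaged. A difference confined to heme occupancy could escape those statistics, but randomly oriented dimers would give the same average in any space group. Misassignment is therefore an unlikely explanation.

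Finally, a heme that rocks in its pocket looks much like one that is sometimes absent. At 3.4 Å, occupancy and B-factor are strongly correlated, so this ambiguity is real. Matching resolution makes the sheep comparison fairer but cannot remove it.

The supported conclusion is that heme is bound in the expected pocket of these crystals, with lower average occupancy, greater disorder or both compared with the sheep structures. It is reasonable to model it, provided the polder density includes a strong peak at the iron position. The data would not establish a precise occupancy, its distribution between subunits or weaker binding by human COX-1. An affinity claim would require matched heme titrations of both enzymes in solution.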